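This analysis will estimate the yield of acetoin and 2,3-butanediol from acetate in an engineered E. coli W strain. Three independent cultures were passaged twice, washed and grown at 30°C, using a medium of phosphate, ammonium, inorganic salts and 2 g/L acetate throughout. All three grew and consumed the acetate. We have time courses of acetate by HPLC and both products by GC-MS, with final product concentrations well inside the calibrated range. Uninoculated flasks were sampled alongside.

Product can be credited to acetate only when nothing else supplies appreciable carbon. Several grams per liter of yeast extract can account for nearly all the diol in a culture. That situation calls for a defined medium, usually starting with vitamins and about 0.9 g/L aspartate, together with acetate-free controls.

Here, acetate is the only organic ingredient, the inoculum was washed, and the cells grow and give measurable product. The ordinary yield calculation therefore applies, with no reformulation or supplement correction.

1. Check the standards and blanks for both instruments. Express concentrations in g/L, reporting acetate without the mass of its counterion.

2. Inspect the uninoculated flasks for evaporation or analytical drift, and correct for any appreciable volume change.

3. Apply the same endpoint rule to every culture, using the first sample at which acetate consumption has finished.

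4. Add acetoin and butanediol at each time point. The cells interconvert them, so either compound alone can misrepresent production.

5. Calculate each culture's mass yield as (final summed products − initial summed products) / (initial acetate − final acetate).

6. Calculate molar yields in the same way, using 88.11 g/mol for acetoin, 90.12 g/mol for butanediol and 59.04 g/mol for acetate.

7. Compare the results with the theoretical maximum of 0.25 mol/mol, or about 0.37 g/g. Any higher value will prompt a review of dilutions, units and peak assignments.

8. Report all three yields, their mean and their standard deviation. Plot product formation beside acetate consumption, and note that three cultures give only a rough estimate of variability.

The result will be reported as the yield on acetate for this strain at a starting concentration of 2 g/L. Higher concentrations can stall growth and would need their own measurements.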